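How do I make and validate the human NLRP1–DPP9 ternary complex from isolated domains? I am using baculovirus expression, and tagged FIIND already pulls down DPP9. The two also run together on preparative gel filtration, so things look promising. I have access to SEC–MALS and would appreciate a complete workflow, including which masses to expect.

You need to express free UPA as a third component. The complex contains DPP9, a whole FIIND (ZU5 plus UPA), and another UPA with its N-terminus in the active site. Autocleavage will not provide enough, because the cut halves remain tightly associated. Cells release UPA by degrading the N-terminal part of NLRP1.

Your current results can come from binary binding alone, which is rapidly reversible and has a Kd of roughly 2–4 µM. The bound fraction is F/(Kd + F), with F being free FIIND. At 0.5 µM on a column, that is only around 15%, so SEC–MALS would show nearly naked DPP9.

1. Build SUMO–UPA with SUMO joined directly to residue 1213. Endogenous SUMO proteases then create the authentic N-terminus.
2. Use protease-cleavable GST–FIIND spanning 1064–1376, preferably the mostly monomeric M1184V variant. Wild type works, but gives largely uncleaved oligomers.
3. Coinfect with those two viruses and DPP9. Grow a control without SUMO–UPA.
4. Capture on glutathione resin, cut off GST, and run gel filtration. Reject the void and oligomers even if they contain DPP9.
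5. Reinject the complex fractions for SEC–MALS at 0.5–1 mg/ml. The three-virus sample should give a double peak, whose parts need separate fits.
6. Add up the components, allowing 200 kDa per DPP9 dimer, 35 per FIIND and 18 per UPA. Read 190–200 kDa as DPP9 alone, and a leading peak of 250–265 kDa as one FIIND and one UPA per dimer. Two loaded protomers would weigh about 306 kDa.

This stoichiometry rests on partly resolved peaks and may shift with concentration or on grids. Rodent proteins and full-length NLRP1, which binds more tightly, may act differently. Reports from other labs are also mixed, so verify that your heavier species appears only when UPA is added.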